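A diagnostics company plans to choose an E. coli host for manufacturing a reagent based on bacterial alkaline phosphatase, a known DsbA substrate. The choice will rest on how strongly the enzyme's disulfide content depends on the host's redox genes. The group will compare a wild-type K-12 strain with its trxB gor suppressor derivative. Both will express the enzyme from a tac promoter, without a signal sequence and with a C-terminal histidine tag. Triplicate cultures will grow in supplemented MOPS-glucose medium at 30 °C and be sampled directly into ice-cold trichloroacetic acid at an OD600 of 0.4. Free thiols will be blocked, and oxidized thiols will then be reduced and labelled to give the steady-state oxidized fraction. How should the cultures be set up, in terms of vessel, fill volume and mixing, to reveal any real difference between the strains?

Without a signal sequence, alkaline phosphatase stays in the cytoplasm, so its being a DsbA substrate has little bearing on this comparison. In wild-type cells it should remain largely reduced. In the trxB gor suppressor, oxidized thioredoxins accumulate and can introduce disulfides. The obvious setup is an ordinary, well-aerated shake flask, provided that it neither creates nor hides a difference.

Oxygen shortage could hide one. Removing reductases does not itself supply oxidizing power, which in this medium ultimately comes mainly from oxygen. A static or deeply filled vessel might therefore leave the enzyme reduced in both strains. At an OD600 of 0.4 and 30 °C, however, demand is modest, and a shallow, rapidly shaken culture should meet it.

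Conversely, vigorous aeration might seem liable to oxidize the enzyme in both hosts. The wild type retains its thioredoxin and glutathione pathways and its peroxide scavengers, which keep the cytoplasm reducing even at air saturation. There is consequently no reason to restrict air.

Cytoplasmic alkaline phosphatase can also acquire disulfides when wild-type cells stop growing or are lysed, which would narrow the gap. Sampling exponential cultures directly into trichloroacetic acid, followed by thiol blocking, deals with both routes. The mutant may grow more slowly or make less enzyme, but harvesting at matched density and measuring an oxidized fraction largely accommodate those differences.

Standard aerobic culture is therefore the right choice. Each replicate should be grown as 25 mL in a 250 mL baffled Erlenmeyer flask with a gas-permeable closure, shaken at about 250 rpm on a 25 mm orbit until the moment of sampling, with identical conditions for both strains. The expected result is mostly reduced enzyme in the wild type and a substantially higher oxidized fraction in the suppressor. Confidence is high in the direction of that difference and lower in its size.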